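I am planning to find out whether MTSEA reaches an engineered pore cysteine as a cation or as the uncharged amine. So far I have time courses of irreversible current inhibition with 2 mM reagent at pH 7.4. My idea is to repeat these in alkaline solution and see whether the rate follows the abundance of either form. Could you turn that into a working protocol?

Vary total concentration as well as pH, using 2 and 0.1 mM at both pH 7.4 and 9.5. At millimolar levels, modification may be nearly saturated, apparently waiting on a slow movement that exposes the cysteine. Losing nine tenths of the active form might then only halve the rate, and extra thiolate need not accelerate it. A pH change alone could therefore seem to fit neither species.

1. Budget the exposure. At 2 mM, provisionally expect the alkaline time constant to be twice your present one, and expose for four to five of those longer time constants. Extend any run that has not plateaued. Dilute alkaline runs may take far longer.
2. Alternate sweeps with and without fresh reagent to correct for rundown. Assess inhibition after washout so that reversible block is excluded, and include intracellular cysteine as a scavenger.
3. Measure each final solution's pH and compute f = 1/(1 + 10^(pH − 8.5)). Multiply total concentration by f for the charged form and by 1 − f for the neutral form.
4. Extract each time constant, τ, and plot it against 1/C once for each species. Fit τ = τmin(1 + K/C), leaving the intercept free. The intercept is the shortest attainable time constant, and slope divided by intercept gives K, the concentration for half the maximal rate.
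5. Prefer the species that puts all four conditions on one rising line. Confirm that their order is right, since the most dilute point can make a poor fit look convincing.

A negligible intercept means simple bimolecular scaling is adequate. If both plots fail, look into cysteine ionization, hydrolysis and effects of pH on gating. Should you later compare open and closed channels, dilute until the rates respond and their ratio is stable, then compare it with the change in open probability.

Evidence for this saturation is limited, so determine both parameters at your site. Finding a floor does not prove its conformational origin.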